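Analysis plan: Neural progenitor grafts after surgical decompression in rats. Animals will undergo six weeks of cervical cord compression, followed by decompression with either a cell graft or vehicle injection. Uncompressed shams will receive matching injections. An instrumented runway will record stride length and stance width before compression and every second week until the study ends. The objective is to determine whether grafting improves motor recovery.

The primary motor outcomes will be endpoint swim speed and rotarod latency, each relative to matched shams. Runway measures will be reported separately, because a graft could improve motor capacity while provoking pain, and the resulting protective gait could invert the comparison.

Swimming places little load on the paws. Speed will be calculated as distance divided by time over unbroken swims without wall contact. Rotarod latency will be the mean of three accelerating trials, with training withheld until the endpoint lest exercise influence recovery.

Von Frey withdrawals, using a force calibrated for rats, and tail flick latencies will accompany every runway session. Because weakness can suppress withdrawal, sural-evoked dorsal horn thresholds and amplitudes will be compared where practical.

Worse gait accompanied by heightened sensitivity and superior performance will be classed as probable guarding. Worse gait with inferior performance on both tasks will support motor impairment. Gait will count as motor evidence if sensitivity is comparable and performance agrees. These rules rest on sparse mouse evidence, so suspected guarding will be checked under non-sedating analgesia.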